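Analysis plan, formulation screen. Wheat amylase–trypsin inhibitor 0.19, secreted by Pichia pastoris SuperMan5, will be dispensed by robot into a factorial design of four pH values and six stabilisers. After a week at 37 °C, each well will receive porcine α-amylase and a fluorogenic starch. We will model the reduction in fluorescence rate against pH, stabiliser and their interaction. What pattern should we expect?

Expect no inhibition attributable to 0.19 in any formulation. From this strain it fails to inhibit commercial α-amylase even when fresh, probably because it is misfolded, so the model would have no activity loss to explain.

Before dispensing, titrate fresh protein beside native wheat inhibitor, including matched buffer and a mock purification. If neither preparation inhibits, examine the assay, enzyme source and native material. If only the native one does, check folding by circular dichroism. Release the screen once fresh 0.19 inhibits dose-dependently, the blanks do not, and deliberately damaged protein inhibits less.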